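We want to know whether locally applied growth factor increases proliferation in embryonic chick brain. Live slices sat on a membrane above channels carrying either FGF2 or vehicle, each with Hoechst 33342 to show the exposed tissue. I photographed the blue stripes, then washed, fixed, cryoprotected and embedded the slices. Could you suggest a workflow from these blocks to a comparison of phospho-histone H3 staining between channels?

The essential step is to photograph the Hoechst before any liquid touches your sections. Stripes can survive fixation and cutting, then spread to all nuclei on rehydration, probably because leftover dye enters cells that are now all permeable. Leaving out DAPI will not prevent this, and an early image in PBS may already be misleading.

1. Cut serial sections at right angles to the stripes, and keep some slides in reserve.
2. Bring frozen slides to room temperature in a closed box of desiccant to guard against condensation. Let them air-dry in the dark.
3. Image each entire section with no buffer, mountant or coverslip, recording both Hoechst and the tissue outline. Before continuing, make sure you can see the bands and the labeled surface that faced the channels. Band spacing should match the device and your photographs.
4. Stain those sections for phospho-histone H3. You may now counterstain the nuclei. If a slide got wet too early, use a dry neighbor for its map.
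5. Register the stained image to the dry one using edges, ventricles and holes. Never use the mitotic signal, since that would build your expected answer into the alignment.
6. Mark channel centers on the dry image and copy them across. In strips of identical width and depth, divide positive area by tissue area, then compare FGF2 with vehicle. Registration error must be much smaller than the strip width.

Tissue between channels may also have received growth factor. To establish a safe spacing, run your highest concentration through one isolated channel and measure how far the response reaches.

The dye movement is known from qualitative observations in tumor slices, and its speed and mechanism are untested. Image a spare chick section dry, wet it, and image it again to see how yours behaves.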